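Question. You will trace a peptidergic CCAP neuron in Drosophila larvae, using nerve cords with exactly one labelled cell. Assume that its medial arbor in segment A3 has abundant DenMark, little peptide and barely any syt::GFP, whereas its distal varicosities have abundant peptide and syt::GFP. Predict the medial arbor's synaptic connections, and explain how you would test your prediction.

Model answer. Confusion between overlapping neurons is the usual concern, but only one cell is labelled here.

The weaker point is that a single indicator represents several versions of one thing. Versions it cannot recognise will seem not to exist. Thus cells can lose all binding of antithrombin, a probe for 3-O-sulfated sugars, while retaining most of that sulfation in motifs the probe ignores.

Here the indicator is syt::GFP, the visible version is the dense-core peptide vesicle, and the potentially hidden one is the small clear vesicle. A literal reading would undercount outputs and label the arbor a simple dendrite.

I predict output synapses as well as inputs, though their ratio cannot be inferred. CCAP arbors can transmit despite weak syt::GFP, which probably reflects mainly peptide storage. The distal signal therefore controls for the wrong vesicles. I would compare nsyb::GFP with peptide staining, expecting clearer medial label where peptide is scarce. Serial-section immunogold electron microscopy should then show clear vesicles gathered in the labelled cell, opposite a partner's postsynaptic thickening.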